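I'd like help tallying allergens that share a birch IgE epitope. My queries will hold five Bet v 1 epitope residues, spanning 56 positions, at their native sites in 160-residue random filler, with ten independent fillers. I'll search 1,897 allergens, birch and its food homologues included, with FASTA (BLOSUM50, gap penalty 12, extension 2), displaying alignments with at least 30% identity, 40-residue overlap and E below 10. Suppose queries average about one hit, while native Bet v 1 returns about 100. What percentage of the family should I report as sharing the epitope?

Report no percentage, because this search cannot measure epitope sharing. Five residues spread over 56 positions give only about 9% identity. Random filler adds roughly 5%, leaving you far below the 30% cutoff, and the intervening mismatches outweigh the five matches in the alignment score. Even Bet v 1 itself, which certainly carries the epitope, will usually be missed. About one hit per query is compatible with chance at E below 10, while the 100 native hits reflect similarity across the whole protein.

Instead, align those homologues to Bet v 1 and count how many conserve the five positions. Report that as residue conservation, since shared IgE binding needs experimental confirmation.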